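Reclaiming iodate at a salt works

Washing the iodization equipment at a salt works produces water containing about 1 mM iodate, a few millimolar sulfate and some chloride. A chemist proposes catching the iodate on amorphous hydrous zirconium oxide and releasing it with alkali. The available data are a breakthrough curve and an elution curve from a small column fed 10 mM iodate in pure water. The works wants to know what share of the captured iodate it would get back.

Match the test feed to the wash water in iodate, competing ions and pH before measuring any recovery. Sulfate must be included, since chloride is too weak a competitor to replace it.

The existing curves are likely to be pessimistic about stripping. Strong, pure iodate leaves up to about a fifth of its load on the oxide, whereas weaker feed with sulfate generally leaves very little. The retained portion is thus no fixed property of the sorbent, whether expressed as a share or per gram.

Bring a fresh bed to complete, steady breakthrough, and subtract all the iodate that emerged from all that entered. Rinse briefly and pass 0.1 M NaOH until release ceases. Divide the iodate released by the net uptake. Then rinse, restore the bed with 0.1 M HCl until inlet and outlet pH coincide, and repeat several times, treating the initial cycle separately. Plan for modest capacity and almost full recovery.

Competition by sulfate for irreversible sites is a plausible but unproven cause. To check it, load at both iodate concentrations, with and without sulfate, and strip all four beds alike.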